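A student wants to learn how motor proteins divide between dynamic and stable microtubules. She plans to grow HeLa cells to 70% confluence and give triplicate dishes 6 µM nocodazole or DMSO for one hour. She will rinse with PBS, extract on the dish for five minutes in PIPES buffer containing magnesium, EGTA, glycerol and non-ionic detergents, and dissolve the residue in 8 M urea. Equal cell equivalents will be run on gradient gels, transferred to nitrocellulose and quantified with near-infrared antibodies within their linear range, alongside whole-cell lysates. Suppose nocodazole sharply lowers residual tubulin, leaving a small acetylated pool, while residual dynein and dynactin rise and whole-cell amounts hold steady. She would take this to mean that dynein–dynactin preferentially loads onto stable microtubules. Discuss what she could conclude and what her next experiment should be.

The interpretation depends on what else stays on the dish. Detergent leaves nuclei, centrosomes, actin and intermediate filaments alongside microtubules, and urea pools their proteins in one sample. The blot therefore measures resistance to extraction, without identifying what dynein is attached to.

Several technical worries seem minor. Steady whole-cell amounts argue against altered expression, and loading cell equivalents avoids inflating other bands when tubulin disappears. A cold PBS rinse could depolymerise microtubules, but would affect both groups and would not readily explain a gain in dynein. Extraction also washes out ATP, which can lock motors onto surviving polymer. That could contribute, although control cells offer far more polymer for such trapping.

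The larger concern is what nocodazole does besides enriching for stable microtubules. It removes the tracks along which dynein leaves its loading sites. Dynein and dynactin consequently build up on unattached kinetochores and can accumulate on the nuclear envelope, particularly in G2 cells. One hour should add only roughly four or five percent of cells to the mitotic pool, and some will rinse away, so kinetochores alone may not explain the rise. Nuclei, however, remain in bulk. Recruitment there, or to other insoluble structures, could produce her entire result without any extra dynein on acetylated microtubules.

She can conclude that nocodazole increases detergent-resistant dynein and dynactin, but I am fairly confident that calling this a preference for stable microtubules risks misidentifying the binding site. Her next experiment should repeat the treatment and extraction with two additions. First, she should stain the residues for dynein, dynactin, acetylated tubulin and DNA to locate the extra signal. Second, she should remove the surviving microtubules from parallel residues with cold and calcium, confirm tubulin loss, and blot again. If the excess persists, microtubules are unlikely to be holding it. If it lines acetylated microtubules and leaves with them, her interpretation becomes much more credible, though loading in living cells would remain unproven.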